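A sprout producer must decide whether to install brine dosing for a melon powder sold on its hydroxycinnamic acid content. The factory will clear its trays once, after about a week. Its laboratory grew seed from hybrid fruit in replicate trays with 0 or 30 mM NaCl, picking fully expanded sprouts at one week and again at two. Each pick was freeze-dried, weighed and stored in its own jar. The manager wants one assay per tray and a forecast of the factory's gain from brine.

The forecast depends on which sprouts an assay represents.

1. A tray yields early dry mass a at concentration E and late dry mass b at concentration L. Together they contain aE + bL. Dividing by total mass, with w = b/(a + b), gives

   C = (1 − w)E + wL.

2. A shared visible stage does not make E equal L. For these acids, L can be several times E, a larger gap than mild salinity usually causes. Salt can also change E and L unequally, and can raise w by delaying sprouts.

3. Label control values 0 and brine values 1. Subtraction gives

   C₁ − C₀ = (1 − w₀)(E₁ − E₀) + w₀(L₁ − L₀) + (w₁ − w₀)(L₁ − E₁).

   The three terms are the early response, the late response and the change in mixture.

4. Imagine that E stays at 2 units and L at 6 while w rises from 0.25 to 0.50. C climbs from 3 to 4, suggesting a gain of a third. The factory, which collects only early sprouts, would get less powder and no enrichment.

5. One blended assay cannot recover both E and L, so extract about 0.1 g from every jar separately. This is the step on which the decision rests.

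6. The two jars from a tray share growing conditions. Fit salt, cohort and their interaction with tray as a random effect, adding cultivar and its interactions if there are several.

7. Forecast the concentration gain from E₁ − E₀ and its confidence interval. Forecast the change in acid yield per tray from a₁E₁ − a₀E₀. Weigh these against the cost of dosing, and report L and w in case a second harvest is considered.

Evidence on the size of cohort differences is scant, and cultivars can behave differently, so repeat the measurement on the production seed before buying equipment.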